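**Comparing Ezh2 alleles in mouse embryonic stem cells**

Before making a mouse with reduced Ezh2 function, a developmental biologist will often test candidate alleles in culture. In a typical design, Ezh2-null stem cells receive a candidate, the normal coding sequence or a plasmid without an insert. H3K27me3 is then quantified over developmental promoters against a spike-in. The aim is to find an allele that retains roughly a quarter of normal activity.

The lower reference should share the candidates' background, so it is made by rescuing null cells with catalytically dead EZH2. Cells with no EZH2 can accumulate the paralog EZH1, possibly because it occupies vacant PRC2 subunits. Both functional and inactive EZH2 reverse this rise. An insert-free control may consequently retain methylation that rescued cells would not, and subtracting it makes a suitable allele look too weak.

Choose an active-site substitution that spares binding surfaces, verifying its position in the mouse isoform. Prepare all cultures together at matched, near-endogenous expression, and confirm assembly by co-immunoprecipitation. For each independent replicate, convert the promoter signal S as follows:

Activity (%) = 100 × (S_candidate − S_dead)/(S_normal − S_dead).

This score should not be read as catalysis for an unstable or non-assembling candidate, which may leave EZH1 high. Such alleles are compared with the insert-free culture instead.

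The baseline difference is known from one human leukemia line, and its attribution to EZH1 is unproven. In stem cells, therefore, blot EZH1 in every culture and score the insert-free control separately. Where it matches the dead rescue, either reference is acceptable.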